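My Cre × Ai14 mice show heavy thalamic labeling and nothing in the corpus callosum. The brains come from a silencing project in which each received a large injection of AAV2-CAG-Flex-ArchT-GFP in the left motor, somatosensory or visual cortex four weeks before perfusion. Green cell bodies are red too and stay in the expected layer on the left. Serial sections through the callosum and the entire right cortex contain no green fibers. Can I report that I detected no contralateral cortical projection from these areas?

Most people would start by writing up the negative result just as you have put it, and here that is the right thing to do.

An empty callosum is untrustworthy when the only label comes from a reporter cross. That relatively weak signal can show a thick thalamic bundle and still miss fine, scattered axons. Because the reporter marks both hemispheres, it also hides incoming branches among local ones.

Your observation rests on the green channel, however. Those brains already carry a strong, membrane-bound label on one side, with enough time for expression. The injections were large, they covered several areas, and you searched the destination as well as the route. You have no need for another round of tracing to support your sentence.

Go ahead and write, "No virally labeled axons were detected in the corpus callosum or contralateral cortex," followed by the source areas, injection sizes and expression time. Single-axon reconstruction would add weight if you later wanted to argue for outright absence, but the statement you propose already matches your evidence.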